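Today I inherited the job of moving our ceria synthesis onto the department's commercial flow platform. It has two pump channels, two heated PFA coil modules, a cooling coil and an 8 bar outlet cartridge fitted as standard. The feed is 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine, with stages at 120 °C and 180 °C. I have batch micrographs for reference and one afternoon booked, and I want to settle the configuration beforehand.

The 8 bar cartridge is what catches my eye. I will need water in the second channel, since this feed blocks hot coils when it runs alone. At that pressure, however, water stays liquid until roughly 170 °C, so the first coil would make no steam at all. Steam is apparently what moves the reaction droplets along and keeps the bore clear. Pressurized operation has not been characterized, so I will ask the manager to take the cartridge off.

I will combine 2 mL/min of feed with 1.5 mL/min of water ahead of the heaters, choosing coils near 3 m long and 1 mm in bore. The discharge may spurt, so it belongs in a vented bottle, firmly attached and behind the hood shield. I will leave the overpressure cutoff active and watch the trace.

The software's residence time assumes liquid throughout, so I will measure transit with a tracer. Matching masses from consecutive collections will show steady running. Under the microscope, I expect evenly sized single crystals shaped like the reference, although bigger.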